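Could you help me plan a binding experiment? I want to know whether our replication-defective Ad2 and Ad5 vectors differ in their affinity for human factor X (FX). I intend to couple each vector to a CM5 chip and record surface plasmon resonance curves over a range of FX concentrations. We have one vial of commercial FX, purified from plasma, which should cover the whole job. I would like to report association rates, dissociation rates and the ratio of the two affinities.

The usual approach is to use that vial as supplied and assume that any impurity affects both vectors equally. However, plasma FX can carry trace protease activity, attributed to factor Xa, and can disturb measurements on certain immobilized adenovirus types. Your ratio could therefore mislead. The evidence is a passing report that leaves the affected types unsettled.

Split the vial. Give half the irreversible Xa inhibitor GGACK, at 125 µM final, for 30 minutes on ice, and mock-treat the rest. Dialyze both halves and the vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Measure the FX concentrations at 280 nm.

Neither the treatment's benefit nor its effect on binding is established, so compare repeated injections of each half on fresh Ad2 and Ad5 surfaces. Stable, matching curves clear your stock for these vectors. Stable but different curves leave that affinity unresolved. If both halves misbehave, examine residual protease activity, aggregation and the surface. If only treated FX behaves, use it for both vectors.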